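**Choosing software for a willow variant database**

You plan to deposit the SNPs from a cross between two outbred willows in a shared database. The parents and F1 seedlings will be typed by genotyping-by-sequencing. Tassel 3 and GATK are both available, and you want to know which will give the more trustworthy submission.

A site that segregates in an F1 is heterozygous in about half the progeny. Sites with very few heterozygotes are therefore inferred to be monomorphic, and benchmarks restricted to segregating markers ignore them.

**Risk.** In cassava, Tassel 3 at genotype quality (GQ) ≥99 can call roughly 30 times more such SNPs than GATK 3.4 at ≥20, each with its own aligner. Test willow directly.

**Procedure.**

1. Exclude unrelated trees, repeats and fixed non-reference sites from both outputs.
2. Filter at several GQ values, retaining sites about 80% called or better.
3. Calculate observed heterozygosity (Ho) and minor allele frequency (MAF), keeping rare alleles.
4. Score minor-allele calls as errors at Ho <0.2, and homozygous seedlings at Ho >0.8.
5. Elsewhere, score minor-allele homozygotes at MAF ≤0.37, and homozygous parents at MAF >0.37.
6. Compare settings that give equal call totals at step 5 sites.

**Action.** This scoring, unverified by separate genotyping, detects an excess without explaining it. Discard the low-Ho sites if your caller has several times more, or both have many. If both have few, select on the remaining classes.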